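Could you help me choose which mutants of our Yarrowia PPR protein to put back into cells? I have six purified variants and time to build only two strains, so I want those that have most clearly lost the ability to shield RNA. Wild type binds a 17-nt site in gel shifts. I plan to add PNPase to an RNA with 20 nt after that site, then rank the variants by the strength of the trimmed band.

First, redesign the RNA so that no more than one nucleotide follows the complete site, leaving a 3′ hydroxyl. Given 20 nt to start on, PNPase may strip off even wild type. Every variant would then look defective, and your choice of strains would be arbitrary.

This behaviour is poorly documented and inconsistent across labs, so try wild type on both RNAs before screening. Start with trace labelled RNA and about 1 µg protein in 15 µL. After 20 minutes on ice, add 0.2 µg PNPase and incubate for 30 minutes at 25°C in 2 mM magnesium and 2 mM phosphate.

On the redesigned RNA, measure the full-length band, since no trimmed one should appear. Require degradation when you substitute BSA or a similar nonbinding RNA. Then titrate each variant, normalizing to its own protein-only lane so that nuclease contamination cannot masquerade as a defect.

Choose two that reproducibly fall below wild type, and check their binding by gel shift. Any boundary mapping needs a separate tailed RNA, preferably with Dis3. Only the strains can establish effects on stability in vivo.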